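A microbe that looks like a poor pigment producer on one medium can be a capable one on another. The skin yeast *Malassezia furfur* turns tryptophan into brown pigments and other indoles. Strain CBS14141 looks weak on plain Tween 80 agar (30 ml Tween 80 per litre) at up to 0.5 mg/ml tryptophan, yet browns dose-dependently on peptone-free modified Dixon (mDixon) or minimal agar. It also makes a range of indoles in peptone-free mDixon broth. Strain CBS1878 browns on all three agars, so a good positive control does not show that Tween 80 agar suits your other isolates. Screening on it alone can give you false low producers.

One possible reason is that Tween 80 agar has no added sulfur, since sulfate promotes pigment in liquid culture. The pale strain may instead simply grow poorly there. Changing the medium works either way.

1. Screen on either of these bases, adding 20 g agar per litre. Peptone-free mDixon contains, per litre, 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40 and 2 ml glycerol. Minimal medium contains, per litre, 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20 and 4 g ox bile. Add no ammonium, which lowers pigment relative to growth in liquid minimal medium.

2. Score browning of colonies and agar against each isolate's tryptophan-free plate. Workable conditions are 0.1, 0.25 and 0.5 mg/ml L-tryptophan at 30 °C, read on days 4 and 8.

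3. If you need to check earlier Tween 80 results, plate equal inocula side by side on that agar and peptone-free mDixon, with and without 0.5 mg/ml tryptophan. An isolate that shows tryptophan-dependent browning on mDixon but stays pale on Tween 80 agar at day 8 is being underestimated there.

4. Before calling a pale isolate a low indole producer, measure the compounds or activity you care about, because many indoles are colourless. Workable ways to compare cultures grown with and without tryptophan are liquid chromatography–mass spectrometry or an assay for the aryl hydrocarbon receptor, which some indoles activate.

How many isolates Tween 80 agar underestimates isn't established, nor is whether this extends to other species or whether colour ranks isolates by indole output. Tween 80 agar remains fine for a strain known to brown on it. With 5 mg/ml tryptophan, it also yields receptor-activating metabolites even from CBS14141. For comparing isolates, use peptone-free mDixon or minimal medium by default, and treat a pale isolate as unclassified if it has been screened only on Tween 80 agar.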